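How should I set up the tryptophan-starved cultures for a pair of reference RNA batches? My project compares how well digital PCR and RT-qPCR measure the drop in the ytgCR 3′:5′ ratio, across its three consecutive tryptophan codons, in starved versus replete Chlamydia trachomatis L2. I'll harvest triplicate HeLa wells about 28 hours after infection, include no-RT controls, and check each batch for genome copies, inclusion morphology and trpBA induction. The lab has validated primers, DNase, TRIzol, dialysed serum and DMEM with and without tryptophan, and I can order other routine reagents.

Complete DMEM contains about 80 µM tryptophan, or 160 nmol in a 2 mL well. Washing and switching to dialysed serum removes nearly all of that, but the cells remain a source. A million HeLa cells hold roughly 20 nmol in protein, and turnover at around one percent an hour releases 0.2 nmol hourly. Ten million reticulate bodies need only something like 0.1 nmol to double, which takes them two or three hours. The host will recapture much of what it releases, but even a modest share could keep the bacteria translating.

That matters because the ratio should fall only when ribosomes stall at the three codons often enough to cost a substantial fraction of transcripts their 3′ ends. If a fifth are affected, the shift is just a third of a qPCR cycle. By contrast, trpBA rises from a repressed baseline, so partial limitation can produce a large induction. Medium withdrawal alone therefore risks a batch that passes your starvation checks yet has too small a drop for comparing platforms.

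Starving from the moment of infection would deepen the shortage but leave little bacterial RNA against the host background. Interferon gamma would destroy recycled tryptophan, though its effect depends on dose, pretreatment and host responsiveness. Indolmycin acts more directly by inhibiting bacterial tryptophanyl-tRNA synthetase. Because it competes with tryptophan, it should work best in depleted medium, where it can greatly outnumber what the host releases. For reference RNA, that drug-assisted starvation serves the purpose.

I would order indolmycin and infect all wells together in complete medium without cycloheximide, which would spare host tryptophan. At about 14 hours, once replication is established, wash all wells twice. Give the starved set tryptophan-free DMEM with dialysed serum and about 120 µM indolmycin, and the replete set matched medium with tryptophan and vehicle. Harvest both into TRIzol at 28 hours, with your planned checks.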